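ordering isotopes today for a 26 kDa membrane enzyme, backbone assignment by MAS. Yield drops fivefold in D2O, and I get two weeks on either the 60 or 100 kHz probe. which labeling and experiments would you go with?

I'd make fully protonated, uniformly 13C,15N protein and use the 100 kHz probe. You keep your yield and see the transmembrane amides that often fail to back-exchange after growth in D2O. Order 3 g of 13C glucose and 1 g of 15N ammonium chloride per liter, enough for about 5 mg of protein. The rotor takes only around 0.5 mg of sample, but you'll want reconstitution trials.

I'd divide the time like this:

- Spend one day on setup, hNH, hCH and coherence lifetimes.
- Give four days to hCANH and hcoCAcoNH for CA links.
- Use three for hCONH and hCOcaNH for CO links.
- Allow three for hcaCBcaNH for residue types.
- Finish with hNCAH and hNcoCAH, which link through HA where amides overlap.

Protect the time for that last pair, since at this size amide overlap can leave most residues unassigned by carbon matching alone. If HA is poorly resolved, substitute either 4D hCOCANH and hcoCACONH or the nitrogen-linking 3D hNcocaNH and hNcacoNH. Both pairs may be too weak without deuteration, so run short trials first.

Sensitivity will be the limit, so keep lipid to protein near 0.5 by weight if activity allows, and check an hNH before your slot. Expect a partial assignment at this size, and drop the weakest experiment if its first plane is empty after a few hours.

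Deuteration at 60 kHz is better if you can refold the enzyme or know it back-exchanges, and can afford five times the culture. If protonated lines prove too broad, try 2H,13C glucose in H2O, which gives partial deuteration with all amides protonated, usually at near normal yield.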